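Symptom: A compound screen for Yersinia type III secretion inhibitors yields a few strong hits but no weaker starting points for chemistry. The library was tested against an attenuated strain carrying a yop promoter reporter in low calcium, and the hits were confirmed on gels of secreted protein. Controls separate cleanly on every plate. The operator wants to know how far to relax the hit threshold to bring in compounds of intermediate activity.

Likely cause: The reporter signal falls when blocked secretion feeds back on transcription, and this appears to take a block of roughly 70% or more. A compound that cuts secretion by 30–50% can read like vehicle. Relaxing the threshold is then likely to add mostly noise, and qPCR has the same blind spot.

Remedy: Rescreen the entire library for secretion, including the reporter negatives. Treat a YopM–β-lactamase strain with about 50 µM compound for two hours at 37 °C in low calcium. Centrifuge, mix 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin, and read absorbance (A) at 490 nm after 30 minutes.

Using a secretion-null control and allowing for cell density, calculate inhibition as 1 − (A_compound − A_null)/(A_vehicle − A_null). Keep reproducible hits down to about 30% if noise permits. Exclude toxicity and β-lactamase inhibition, then confirm on gels.

Check: The feedback threshold rests on little evidence. Titrate known inhibitors, including a partial one, and plot reporter signal against secreted protein to locate yours.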